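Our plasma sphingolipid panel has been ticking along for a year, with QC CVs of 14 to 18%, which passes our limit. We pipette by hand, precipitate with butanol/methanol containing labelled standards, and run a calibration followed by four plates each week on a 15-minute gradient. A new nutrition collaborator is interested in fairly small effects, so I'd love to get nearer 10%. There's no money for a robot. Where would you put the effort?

I'd tackle drift first, since four full plates mean about four days on one calibration, and sphingolipid slopes can move even with matched labelled standards. Plot existing QCs against injection order and plate, then compare six injections of one extract with six separate extractions.

1. If QCs trend with time, calibrate with every plate and use the curve nearest each injection, since pooling curves leaves the trend in. Inject a pooled QC every ten samples. The gain isn't guaranteed, so compare their CVs using the opening and nearest curves.
2. If separate extractions scatter more, reverse pipette at least 20 µL of well-mixed plasma and dispense the standard solution with a positive displacement repeater.
3. If repeat injections scatter, schedule transitions for 12 to 15 points per peak and check integration.
4. If results jump weekly, freeze single-use calibrator and standard aliquots.

For the nutrition study, keep each participant's samples together in random order, so most batch variation cancels.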